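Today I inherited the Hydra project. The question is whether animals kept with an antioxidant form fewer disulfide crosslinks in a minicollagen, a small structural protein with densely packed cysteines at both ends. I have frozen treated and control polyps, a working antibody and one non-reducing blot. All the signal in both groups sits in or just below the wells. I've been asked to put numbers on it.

Those lanes would look identical whether each subunit had one attachment or several, and reducing everything would lose the distinction too. I need the range between. I'll make N-ethylmaleimide-blocked lysates and compare both groups at 0, 1, 4, 10 and 30% β-mercaptoethanol, matching concentration, timing and heat. That range is a guess, but I can't assume the usual 4% finishes the job. After transferring wells and all, I'll check that oligomer's share of the signal falls with dose, then replicate where controls show a clear mixture. Easier release would indirectly suggest lighter crosslinking.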